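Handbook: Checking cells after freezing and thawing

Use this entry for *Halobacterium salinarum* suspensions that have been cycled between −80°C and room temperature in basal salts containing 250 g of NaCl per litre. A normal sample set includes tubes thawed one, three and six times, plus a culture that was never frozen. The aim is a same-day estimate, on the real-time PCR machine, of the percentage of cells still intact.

A quick assay in basal salts would overstate survival in badly damaged tubes. Propidium monoazide (PMA) should silence DNA from broken cells, but salt and apparently the S-layer hinder it, so complete killing can resemble 3% survival.

1. Replace the medium with 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Cells tolerate this mixture, whereas simple dilution can burst them.
2. Allow 10 minutes in 5 mM EDTA to break up the S-layer. Judge rounding in live cells, since heated ones are round already.
3. Dose half with 50 µM PMA, leaving half as the reference. After 10 dark minutes, expose both to 470 nm light for 40 minutes, using ice to prevent warming.
4. Release DNA by diluting tenfold in water, and amplify approximately 580 bp. Length and EDTA are both essential for suppression beyond 10 cycles. A 100 bp product allows only about three, and omitting EDTA about six.
5. Report 100 × 2^−(ΔCt − unfrozen ΔCt), where ΔCt is the delay PMA causes. Unfrozen cells should show almost none, and heat-killed cells at least 10 cycles.

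Validation is limited to one strain. Compare live/dead staining before and after spheroplasting to see whether it harms thawed survivors.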